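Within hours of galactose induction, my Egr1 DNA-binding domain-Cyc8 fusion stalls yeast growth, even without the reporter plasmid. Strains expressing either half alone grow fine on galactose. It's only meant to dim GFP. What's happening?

Your fusion is most likely repressing the yeast's own genes. Egr1 (Zif268) recognises only about nine base pairs and tolerates mismatches, so it can occupy many genomic sites. Binding alone does little, and free Cyc8 isn't directed to those sites, but together they bring Cyc8-Tup1 to promoters the cell needs. Silencing even one essential gene could stall growth. That explains both the healthy single halves and the toxicity without the reporter.

Less likely, the fusion accumulates in the nucleus more than Cyc8 alone does, and sequesters Tup1 or aggregates. Flocculation would hint at this, since it is typical of lost Cyc8-Tup1 function.

The quickest way to separate these is a fusion that cannot bind DNA. Change the base-contacting arginines in the recognition helices to alanine, leaving the zinc ligands intact, and spot tenfold dilutions on glucose and galactose beside the original and an empty vector. Confirm comparable expression by western blot, including the two halves. If the mutant grows normally, off-target binding is the cause. If it still stalls, suspect sequestration or aggregation.

I'd start rebuilding on TetR now, because Egr1 fused to a corepressor can cripple growth even at moderate expression. TetR's 19 bp operator is much more selective, so it can carry Cyc8 and allow normal growth. Express TetR-NLS-Cyc8 from a moderate promoter such as HAC1, put four tet operators in the reporter promoter, and use that reporter without repressor as your baseline. Repression is strong, so titrate aTc if you only want dimming. LexA is another option with a long operator.

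If you must keep Egr1, try making much less protein, though there may be no dose that dims GFP while sparing growth. Integrate a single copy under a weak constitutive promoter such as REV1, or use an estradiol-inducible system in glucose and titrate from 0 to 100 nM. Choose the Gal4-based GEV or a LexA-based driver, because Z3EV uses the same Egr1 fingers. Simply lowering galactose tends to change the fraction of cells induced rather than the level in each. Several binding sites in the reporter promoter will help it respond at lower doses.

If the nonbinding mutant was also toxic, lower expression or replace Cyc8 with a smaller repression domain such as Mxi1.

Meanwhile, keep stocks on glucose and induce fresh raffinose precultures, because suppressors will take over quickly. Compare GFP only between cultures growing at similar rates, since arrest itself distorts fluorescence.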